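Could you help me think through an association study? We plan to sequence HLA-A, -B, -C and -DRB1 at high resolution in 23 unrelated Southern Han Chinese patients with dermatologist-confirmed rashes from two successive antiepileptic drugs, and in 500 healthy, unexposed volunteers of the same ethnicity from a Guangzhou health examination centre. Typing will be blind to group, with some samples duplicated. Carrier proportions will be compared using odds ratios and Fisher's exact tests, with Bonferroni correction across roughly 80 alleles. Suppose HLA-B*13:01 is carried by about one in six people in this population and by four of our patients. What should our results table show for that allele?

Your controls have never taken these drugs, so a few could be people who would develop a rash if exposed. Including them pulls an odds ratio towards 1. However, reacting to two successive antiepileptics is uncommon, and even if a few percent of the volunteers were susceptible, they would barely shift the control carrier frequency. Your patients also carry the allele at almost exactly the population rate, so there is no excess for drug-tolerant controls to sharpen. The volunteers are a suitable comparison.

Assuming 83 of the 500 are carriers, the row should read:

| Allele | Patients | Controls | Odds ratio (approximate 95% CI) | Fisher's P | Corrected P |
|---|---|---|---|---|---|
| HLA-B*13:01 | 4/23 (17.4%) | 83/500 (16.6%) | 1.06 (0.35–3.2) | 1.0 | 1.0 |

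The odds ratio is (4 × 417)/(19 × 83). You would expect about 3.8 carriers among 23 people by chance, and you have four. The two-sided result is therefore nonsignificant even before applying the Bonferroni threshold of roughly 0.0006, and the corrected P value is capped at 1.

Report this as no evidence of association between HLA-B*13:01 and rashes from successive antiepileptics. Keep the confidence interval in the table, because it shows that 23 patients can argue against a very strong effect while leaving a twofold or threefold one possible.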